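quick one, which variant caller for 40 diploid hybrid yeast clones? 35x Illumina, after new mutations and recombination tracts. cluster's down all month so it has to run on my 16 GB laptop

Use bcftools mpileup and call, run jointly on all 40 clones. A yeast genome fits easily in 16 GB, and calling should take hours.

1. Map with bwa mem and mark duplicates, one clone at a time. Include both parents and the starting hybrid if you have them. Allow roughly 100 GB of disk.
2. Run mpileup with -q 20 -Q 20 -a FORMAT/AD,FORMAT/DP, piped into call -mv -f GQ. Split by chromosome to run about four jobs at once, then normalize with bcftools norm.
3. Mask Ty elements, subtelomeres and rDNA, which produce many false calls.
4. For new mutations, keep variants found in one clone, with depth of at least 15, allele fraction around 0.3 to 0.7 and essentially no supporting reads elsewhere. Allow fractions near 1 inside LOH tracts, and shared calls if clones share a lineage. Check candidates in IGV.
5. For tracts, use SNPs where the parents are homozygous for different alleles, or sites heterozygous in most clones if you lack parents. Count runs of at least ten SNPs with allele fractions below 0.1 or above 0.9. Shorter runs, especially two or three SNPs, can be miscalls because neighbors share reads and alignment errors, so treat them as provisional until confirmed by Sanger or spores. Ten is a starting point and misses short conversions. If the clones give viable tetrads, calibrate it by sequencing all four spores from a few, since true LOH segregates 4:0. Check depth to separate recombination from deletions or chromosome loss.

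GATK HaplotypeCaller is better if indels matter a lot, and runs per sample in GVCF mode with about 4 GB, just more slowly. If the hybrid is between species, map to both parental genomes concatenated, call as haploid and read the tracts from each parent's coverage.

Try one chromosome all the way through before starting the full run overnight.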